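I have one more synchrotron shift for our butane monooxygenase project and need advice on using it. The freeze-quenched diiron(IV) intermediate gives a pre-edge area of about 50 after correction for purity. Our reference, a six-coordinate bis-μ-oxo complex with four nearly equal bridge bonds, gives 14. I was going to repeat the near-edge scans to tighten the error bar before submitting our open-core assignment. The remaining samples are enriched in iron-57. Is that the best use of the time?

Those four nearly equal bridge bonds make your reference a weak example of a closed core. Shorten the bridges at one iron and lengthen them at the other, and added 3d–4p mixing can lift the area around fourfold with no terminal oxo. A tighter error bar would leave that alternative standing.

Spend the shift on EXAFS. An Fe–Fe separation near 2.8–3.0 Å indicates closure, while 3.2 Å or beyond points to opening. Reserve an unexposed sample for Mössbauer spectroscopy, because that bridge distortion should push the two isomer shifts far apart.

Meanwhile, model open, symmetric closed, and distorted closed sites in the protein with different terminal protonation states and hydrogen bonds. This also checks my figures, which have a narrow computational basis. Simulate each Mössbauer spectrum using both calculated shifts and the observed quadrupole splitting. A lone narrow doublet disfavors the distorted closed site, although two doublets would not establish it. Check calibrated pre-edge shapes, centroids, and areas too, allowing 10% or more on area. Submit when one model accounts for everything.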